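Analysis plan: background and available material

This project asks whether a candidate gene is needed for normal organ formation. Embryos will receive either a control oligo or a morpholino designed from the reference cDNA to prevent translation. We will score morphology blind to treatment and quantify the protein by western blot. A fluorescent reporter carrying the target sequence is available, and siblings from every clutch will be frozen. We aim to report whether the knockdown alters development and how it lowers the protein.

Neither the blot nor the intronless reporter can exclude altered splicing, so we will assign a mechanism only after the following analyses.

**Target position.** Before injecting, we will align the target to the genome, using genomic PCR to fill gaps, and count consecutive matches on each side of any junction. A target spanning two exons will be treated as a possible cause of intron retention, since about 12 paired bases can suffice. A target wholly inside an internal exon will be treated as a possible cause of skipping, even at the start codon or in the 5′ UTR.

**Primary assay.** We will perform RT-PCR at the phenotyping dose with primers in the flanking exons, including those on either side of any targeted internal exon. Expected sizes are:

- Retained product = normal product + intron length.
- Skipped product = normal product − exon length.

Partial inhibition should yield normal and abnormal bands together. Long introns will require an additional intronic primer.

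**Acceptance criteria.** Genomic DNA and ordinary pre-mRNA mimic retention. A larger band must therefore survive DNase, disappear without reverse transcriptase and be enriched over control-injected siblings. Abnormal products will be sequenced and examined for premature stop codons.

**Quantification.** We will measure correctly spliced RNA against a reference transcript. Abnormal band intensity could understate the effect because of nonsense-mediated decay.

**Specificity.** We will require a non-overlapping morpholino to reproduce the phenotype. We will also examine splicing of close paralogues, recognizing that unrelated genes can be affected too.

**Limits.** Evidence for retention by junction-spanning oligos is sparse and establishes neither its frequency nor a minimum match. Some morpholinos leave splicing unchanged, so our conclusion will rest on the assay. Already spliced maternal RNA and intronless genes are not subject to this effect.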